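Bacteriologists ordinarily take growth in an antibiotic as proof that cells carry the resistance plasmid. With some constructs, however, Rhodopseudomonas palustris grows in kanamycin while most cells apparently have none. Slow, incomplete killing may let them persist, and expression from the culture falls.

Similarly, dividing T cells infected with an HIV reporter lose integrated copies over time, probably because cells making viral products are outcompeted. Late samples then misrepresent how much integration occurred. The mechanisms differ, but each population ends up poorer in the thing deliberately introduced.

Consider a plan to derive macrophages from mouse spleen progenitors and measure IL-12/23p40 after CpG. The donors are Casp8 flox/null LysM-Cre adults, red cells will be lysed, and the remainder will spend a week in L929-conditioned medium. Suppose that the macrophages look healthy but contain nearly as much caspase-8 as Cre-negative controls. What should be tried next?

The intended state must survive a period of multiplication, during which cells without it may have the advantage. Cre, like kanamycin, guarantees nothing about the final population, and deleted progenitors may disappear like the reporter-expressing T cells. Blaming weak Cre and pushing for earlier excision could make matters worse.

In marrow, this same genotype and medium can yield no deleted macrophages, possibly because one excision kills young progenitors and leaves escapers. Flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF can succeed with no necroptosis blockade. Findings differ between laboratories, and their application to spleen is conjecture. Try both changes together, with Cre-negative flox/flox littermates, and examine the mature cells by PCR and immunoblot. Only if deletion or yield stays poor, consider an Mlkl- or Ripk3-deficient background, which may alter the phenotype.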